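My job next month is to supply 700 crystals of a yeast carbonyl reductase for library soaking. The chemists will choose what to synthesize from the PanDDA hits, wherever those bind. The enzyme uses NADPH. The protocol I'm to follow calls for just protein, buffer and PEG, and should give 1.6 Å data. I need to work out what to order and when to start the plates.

I'll order cofactor first. Without it, the surrounding loops can be disordered even in sharply diffracting crystals, and the chemists could receive mostly false events. Before scaling up, I'll compare loop density and B-factors in a few crystals grown with and without it. Ordered, consistent apo loops would justify an apo pilot, while disorder in both would send me to another construct or crystal form. If the cofactor orders the loops, or I can't get the comparison done, all 700 will be grown with it.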